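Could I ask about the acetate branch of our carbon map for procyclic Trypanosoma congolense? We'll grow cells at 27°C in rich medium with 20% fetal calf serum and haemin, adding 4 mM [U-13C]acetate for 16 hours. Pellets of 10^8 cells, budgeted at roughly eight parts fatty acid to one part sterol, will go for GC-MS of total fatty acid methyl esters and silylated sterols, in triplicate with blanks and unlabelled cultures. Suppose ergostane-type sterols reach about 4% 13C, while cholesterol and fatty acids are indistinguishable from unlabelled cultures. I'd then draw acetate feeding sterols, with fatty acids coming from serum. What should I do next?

Your sterol signal looks believable. Natural carbon is about 1.1% 13C, so 4% is roughly three points of excess, and serum supplies essentially no ergostane sterols. Carbon added by silylation dilutes the measurement only slightly and is shared by your unlabelled controls. Unlabelled cholesterol is also expected, since the parasite takes it up from serum. Sixteen hours is on the order of a doubling, long enough for either lipid class to acquire label.

The difficulty comes when you compare pool sizes. With eight times as much fatty acid as sterol, the same amount of acetate carbon entering fatty acids would raise their enrichment by only about 0.4 points. If half your sterol is cholesterol, it becomes 0.2 points. Fatty acids could therefore receive as much acetate as the sterols do and read only 1.3 to 1.5%, which an averaged GC-MS enrichment in triplicate could miss. Any serum lipid carried with the pellet would lower it further.

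The tracer is probably diluted before it reaches either pathway, too. Procyclic trypanosomes make unlabelled acetate from glucose and threonine, both plentiful in rich medium, and leucine may feed sterols separately. If newly made fatty acid were labelled only as weakly as your sterols, a tenth of the pool could be synthesised for a shift of about 0.3 points. Elongating a serum fatty acid by one two-carbon unit would be quieter still. Serum may well supply most of the mass, but this result would not exclude an acetate branch as large as the one you plan to draw.

I would draw acetate into sterols, leave the fatty acid arrow unresolved, and repeat the incubation with [14C]acetate. Saponify, separate fatty acids from sterols by TLC, and compare total counts per 10^8 cells, which unlabelled lipid cannot dilute. Include a cell-free incubation to measure acetate carryover. I'm confident about the sterol arrow, and think a missed fatty acid branch is a substantial risk that justifies this one experiment.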